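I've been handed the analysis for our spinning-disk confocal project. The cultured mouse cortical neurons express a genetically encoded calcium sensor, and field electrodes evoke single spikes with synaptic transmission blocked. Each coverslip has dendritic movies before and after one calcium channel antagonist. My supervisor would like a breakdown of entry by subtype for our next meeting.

Normally I'd take 1 − drug/control, but that charges the whole change to the blocked channel even if the drug also altered the spike. Our cells aren't voltage-clamped, so their spikes are free to change.

I know this goes both ways in proximal apical dendrites of mouse layer-5 cells. ML218 plus NNC 55-0396 blunts the spike, making the calcium drop poor evidence for T-type entry. N-type block stretches it through lost BK potassium current, and calcium actually goes up. Reports from different labs disagree, so I have to find out what our cultures do.

Our movies can't tell me. I need a rig that can image voltage dye at 20 kHz at matching dendritic sites, with the same drug delivery. For each antagonist, I'll compare heights and subtract peak-aligned traces from roughly 8–10 cells.

Early broadening or extra calcium will mean repeating with 1 μM iberiotoxin already present, then taking 1 − both/iberiotoxin as the estimate for that wider spike. Shrinkage will mean trying an unrelated antagonist. For the meeting, I'll show unranked drug-sensitive fractions and explain that spike changes could contribute.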